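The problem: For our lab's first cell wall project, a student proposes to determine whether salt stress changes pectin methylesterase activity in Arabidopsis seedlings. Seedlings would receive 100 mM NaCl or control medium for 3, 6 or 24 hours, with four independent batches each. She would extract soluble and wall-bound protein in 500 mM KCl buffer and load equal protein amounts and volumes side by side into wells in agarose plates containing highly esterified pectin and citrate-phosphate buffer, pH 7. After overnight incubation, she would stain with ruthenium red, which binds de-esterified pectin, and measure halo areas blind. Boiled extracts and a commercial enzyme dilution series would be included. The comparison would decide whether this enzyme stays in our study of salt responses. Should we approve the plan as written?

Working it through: Salt-treated seedlings differ from controls both in their biological response and in the salt they contain. Cations affect plant pectin methylesterases, so carryover could alter the halos directly. However, tissue holding at most about 100 mM NaCl is diluted into 500 mM KCl, and small ions then diffuse through the gel overnight. Carryover is unlikely to matter much. Changes in total protein could shift the normalization, but probably only modestly at the early times. Blinding, boiled extracts and the dilution series cover scoring bias, nonenzymatic staining and the nonlinear halo response.

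The reason carryover is harmless exposes a larger problem, because the procedure also erases the ionic difference that existed in the living wall. It is a known property of these enzymes that salt around the treatment concentration can stimulate them, by loosening their binding to negatively charged pectin. Salt stress also tends to raise wall pH, and many complexes with their inhibitor proteins weaken toward neutrality. The treatment could therefore change activity substantially in the seedling without changing the amount of enzyme.

After extraction in strong salt and incubation at pH 7, both samples would be working under the same conditions, probably with much of their inhibition relieved. Identical halos could then arise either because nothing happened or because the enzyme responded to surroundings that the assay removed. More batches and time points cannot separate these outcomes. This is a risk and not a demonstrated failure, but it bears directly on the decision to drop the enzyme.

The product of the reaction offers a way out, since demethylesterification that occurred in the seedling remains recorded in its pectin. Part of each batch can be harvested into hot ethanol to stop the enzyme, and the wall residue assayed for saponifiable methanol relative to uronic acid.

With fairly high confidence, the plan should not be approved as the deciding test. It should go ahead with that wall measurement added, and unchanged halos alone should not remove the enzyme from the study.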